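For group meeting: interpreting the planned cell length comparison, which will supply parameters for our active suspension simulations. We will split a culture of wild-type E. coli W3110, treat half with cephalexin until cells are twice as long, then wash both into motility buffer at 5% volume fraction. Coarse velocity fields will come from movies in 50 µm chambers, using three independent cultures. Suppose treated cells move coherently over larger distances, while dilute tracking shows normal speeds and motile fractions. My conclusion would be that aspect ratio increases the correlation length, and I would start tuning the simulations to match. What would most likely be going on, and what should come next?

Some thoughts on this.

Longer rods could plausibly align over longer distances, and normal speeds and motile fractions argue against drug damage. Matching volume fraction also removes a simple biomass difference. But once collective flow develops in a 50 µm chamber, I would expect the walls to largely set its scale. Doubling a cell a few microns long might strengthen the flow without greatly enlarging the vortices, so a clear increase makes me wonder what the moving units are.

Your cells are pelleted, resuspended and then held at a density where they collide constantly. W3110 can autoaggregate through the surface adhesin antigen 43, and longer cells offer more area for side by side contact. The treated half could therefore enter the chamber as single cells and end up in clumps. Cells stuck together share a velocity, which a coarse field would record as longer range coherence. Dilute tracking would miss this, because collisions are rare, dilution can disperse clumps, and trackers favour isolated cells. Three cultures would simply reproduce the effect.

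Settling or accumulation at the glass could also change the density in your focal plane. However, healthy single swimmers move far faster than they sink, and wall accumulation affects both samples, so I rank those lower.

My leading expectation is therefore that adhesion among the elongated cells is inflating the correlation length. I am only moderately sure, since antigen 43 expression varies between stocks and a real shape contribution remains possible. Tuning now could force your model to reproduce stickiness through its alignment or hydrodynamic parameters.

Hold the fitting, and first image both suspensions at single cell resolution, at 5% and over the same time window as the movies, looking for neighbours that stay attached. Then repeat the length comparison in a flu deletion, which lacks antigen 43. Fit only the increase that survives in a visibly dispersed suspension.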